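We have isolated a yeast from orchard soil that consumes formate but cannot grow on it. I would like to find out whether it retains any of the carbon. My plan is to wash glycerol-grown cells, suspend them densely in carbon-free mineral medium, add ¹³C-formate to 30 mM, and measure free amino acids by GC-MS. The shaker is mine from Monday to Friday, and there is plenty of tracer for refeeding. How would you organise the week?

Most people would refeed until Friday and harvest once, hoping to build up a faint signal. That could hide the assimilation you are looking for. Free amino acids are continually replaced, and keeping them labelled costs ATP and reducing power. Formate supplies just one NADH per molecule oxidised, so resting cells probably starve despite refeeding. Unlabelled carbon from their own biomass then dilutes the label.

Make Tuesday, about 24 hours in, your main harvest.

1. On Monday, start replicate labelled suspensions alongside others given ordinary formate. If possible, sample at 2 hours to see where label enters.
2. Every 5 to 12 hours, assay residual formate and restore it to 30 mM. Subtract the residual concentration from the concentration just after the previous feed, then divide by elapsed time and cell density. If this rate falls sharply before Tuesday's harvest, collect the cells immediately.
3. Quench each sample in 60% methanol at about −27 °C, filter without delay, and extract with hot 75% ethanol.
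4. Remove natural isotope contributions from the peak areas, except those of the metabolite's own carbons. Express each isotopologue as a fraction of the summed areas.
5. Reject fragments whose controls miss the theoretical distribution by more than 5%. For the rest, accept a drop in M+0 relative to controls only if it exceeds both that measured error and replicate scatter.
6. Inspect serine and methionine first. Label in fragments without the carboxyl carbon supports direct incorporation, while carboxyl-only label may come from refixed ¹³CO₂.

This timing rests on limited evidence from Komagataella phaffii, and starvation is an inferred explanation. Your isolate may run faster or slower, so keep some suspension going until Thursday to check for a decline. A weak Thursday signal would not cancel a clear Tuesday one.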